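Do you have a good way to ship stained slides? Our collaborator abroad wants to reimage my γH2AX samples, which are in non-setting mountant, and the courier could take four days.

Seal the coverslips completely and send the slides chilled, dark and in a rigid slide mailer. Fixed γH2AX staining should comfortably survive four days, so the main risk is a coverslip sliding or leaking.

- Wick away excess mountant, then seal the whole edge with two coats of clear nail varnish or a coverslip sealant. Let it harden fully in the dark, ideally overnight.
- Put each slide in its own slot, padding the ends so that nothing rattles or presses on the coverslip. Wrap the mailer in foil and seal it in a bag.
- Use an insulated box with gel packs cooled to 4°C. They won't stay cold throughout, but they will buffer heat. Avoid dry ice, which can crack the seals.
- Send on a Monday, describing the contents as fixed, non-infectious research specimens. Have your collaborator check import requirements first, particularly for human material.

Image everything important beforehand and keep duplicates if you have them. Send a few reference images, along with the fluorophores, mountant and coverslip thickness, so they can check for deterioration. On arrival, the bag should reach room temperature before opening to avoid condensation, and the slides can then be stored at 4°C and imaged within a week or so.

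For future batches, a curing mountant such as ProLong Gold travels better, though it flattens nuclei slightly.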